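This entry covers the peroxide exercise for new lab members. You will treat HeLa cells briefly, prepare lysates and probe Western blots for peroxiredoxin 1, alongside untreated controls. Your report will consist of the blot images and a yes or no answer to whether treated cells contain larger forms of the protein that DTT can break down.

Reduction after separation is needed when you must explain where missing monomer signal went. This report asks only whether reducible larger forms exist, which requires no proportions, so ordinary paired blots suffice.

1. Add N-ethylmaleimide before lysis, to stop free thiols from forming new disulfides.
2. Split each lysate and add DTT to one portion, so that only reduction differs.
3. Blot both portions, keeping the upper region, where larger forms run.
4. Answer yes if treated cells show upper bands that disappear with DTT.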